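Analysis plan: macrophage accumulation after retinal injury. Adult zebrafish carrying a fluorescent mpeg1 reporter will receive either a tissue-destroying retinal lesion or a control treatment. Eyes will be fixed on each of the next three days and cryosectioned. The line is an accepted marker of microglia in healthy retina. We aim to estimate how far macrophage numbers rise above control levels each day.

The primary outcome will be the number of DAPI-stained nuclei surrounded by L-plastin immunostaining, whether or not the reporter is visible.

In the first three days after ouabain injury, gl23 mpeg1:mCherry misses some macrophage-like cells in retinal sections, although it labels every L-plastin⁺ leukocyte in controls. Requiring reporter signal therefore removes cells from the injured group alone and understates the rise. The evidence is visual, and neither the cause nor the size of the loss is established. Other lines and lesions may behave differently, but the co-stain is cheap enough to include regardless.

As a workable sampling scheme, we will score the inner retina in three or four non-adjacent sections per fish. Since injury alters retinal thickness, counts will be expressed both per 100 µm along the base of the outer nuclear layer and per 1000 µm².

L-plastin also labels other leukocytes, so separate sections will receive Mpx staining for neutrophils and H&E for morphology. We will report leukocytes, and call them macrophages only as far as morphology or a second marker such as mfap4 supports it.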